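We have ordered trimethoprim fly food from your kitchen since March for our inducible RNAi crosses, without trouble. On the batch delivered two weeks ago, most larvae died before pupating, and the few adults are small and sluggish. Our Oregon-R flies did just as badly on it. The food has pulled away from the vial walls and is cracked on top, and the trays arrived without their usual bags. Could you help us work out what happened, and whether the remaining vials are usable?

It sounds as though the food dried out, most likely because the trays went out unbagged, and I'm sorry about your crosses. Shrinking and cracking indicate water loss, and larvae struggle to feed on dry food, so many die and the survivors are small. The Oregon-R result rules out your RNAi as the cause.

Please don't use the remaining vials, even for adults. Water might soften them, but drying also concentrates the trimethoprim, so the dose would be unreliable. Send us the batch date and a few unused vials. We'll compare their weights with fresh ones and check the preparation record, since overcooking or too little water could do the same, and excess drug or solvent could also harm larvae.

We'll replace the batch, bagged, and include some plain food. Put Oregon-R on both when you restart your crosses, and you should know within five days whether the larvae are growing normally. If only those on trimethoprim struggle, we'll remake it from fresh drug stock. If both do, we'll check the base food, and you should check that your incubator is near 60% humidity.

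Keep the new vials bagged at 4°C and use them within about two weeks. Leave the survivors out of your experiments, since poor larval nutrition affects adult physiology and behavior.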